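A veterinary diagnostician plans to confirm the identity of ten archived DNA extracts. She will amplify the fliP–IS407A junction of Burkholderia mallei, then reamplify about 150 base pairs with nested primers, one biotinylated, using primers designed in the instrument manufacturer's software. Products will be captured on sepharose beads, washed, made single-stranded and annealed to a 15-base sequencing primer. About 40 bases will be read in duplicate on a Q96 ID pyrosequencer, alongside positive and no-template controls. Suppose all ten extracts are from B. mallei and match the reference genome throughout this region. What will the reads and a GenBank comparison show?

The amounts look comfortable. A nested PCR should supply roughly one to several picomoles of a 150-base product, which is about what the instrument needs. Leftover biotinylated primer competes for the beads, but a normal bead aliquot has capacity for it, and the sequencing primer is in excess.

Strand folding deserves a thought, because Burkholderia DNA is GC-rich and sequencing runs near 28 °C. A hairpin could compete with the primer or prime itself. However, a GC-rich 15-mer should remain firmly bound at that temperature, and the design software screens for self-priming and mispriming. Incomplete extension and accumulating by-products also erode the signal, but even a rough 0.3% loss of synchrony per base leaves nearly 90% in phase after 40 bases. Short homopolymers should be readable.

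The remaining issue is what those 40 bases cover. Both fliP and IS407A-related sequence occur in close relatives, particularly B. pseudomallei, and it is their junction that is diagnostic. A read lying wholly on one side could therefore tie with other species, although the junction-specific first PCR would still support the identification.

You should expect all ten extracts to give the same clean sequence of about 40 bases, agreeing between duplicates and with the positive control, while the blanks give none. GenBank should return 100% matches to B. mallei, with at most an occasional uncertain terminal or homopolymer call. Provided the read crosses the junction with adequate sequence on each side, relatives should match only partially, confirming the identity without distinguishing strains.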